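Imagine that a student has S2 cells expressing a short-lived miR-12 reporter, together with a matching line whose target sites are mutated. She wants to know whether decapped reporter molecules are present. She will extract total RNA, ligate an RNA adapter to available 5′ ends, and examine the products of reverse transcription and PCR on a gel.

Question 1. When does a search for decay intermediates call for stopping transcription, and is this such a case?

Answer. It is called for when ribosome-bound fragments are sought on Northern blots of polysome gradients. For an unstable microRNA reporter in S2 cells, these are barely visible with emetine alone and stand out after a brief shutoff. One would begin with about a half-life of actinomycin D and then ten minutes of emetine, with 5′ and 3′ probes and a mutant-site control. The portion of signal made during emetine isn't settled. This student, however, is using ligation and PCR on total RNA. That assay detects decapped reporter ends at steady state, so she needs no shutoff.

Question 2. What should she do at the bench?

Answer. She should extract RNA directly from untreated cultures of both lines, remove DNA and check that the RNA is intact. Next, she ligates the adapter with T4 RNA ligase. Decapping leaves a 5′ monophosphate that can be joined, whereas a capped end cannot. She then reverse transcribes and amplifies with an adapter primer and a reporter primer a short distance downstream of the transcription start, adding a nested round if necessary. Reactions lacking ligase or reverse transcriptase reveal spurious products, and an internal reporter amplicon confirms that each sample contains the transcript. Finally, she runs the gel and sequences the products to locate the adapter junctions.

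Question 3. How should she interpret the outcome?

Answer. A ligase-dependent junction at the transcription start supports the presence of decapped RNA. Junctions farther downstream may reflect trimming or cleavage. Total RNA gives no information about ribosome association, and endpoint band brightness is a poor measure of differences between the lines. Neither limit affects her question about whether the ends exist. She should proceed with untreated cells, as planned.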